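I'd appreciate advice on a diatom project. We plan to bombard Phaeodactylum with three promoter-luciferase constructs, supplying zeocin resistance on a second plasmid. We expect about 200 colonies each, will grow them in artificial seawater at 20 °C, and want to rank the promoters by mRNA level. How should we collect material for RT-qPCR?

Passing your selection won't guarantee that a colony produces the thing being measured. Whenever contributors are heavily outnumbered, their combined signal can approach the assay's floor, where differences flatten. Resistant diatoms with missing or silent reporters could therefore make your promoters seem tied.

In Chlamydomonas, unscreened pools are often mostly non-expressers, and RT-qPCR can miss differences that luciferase finds, probably for this reason. Even there the evidence is mixed, so in your diatom it is only a suspicion.

Test it by assaying equal numbers of random clones, starting near 160 per promoter, against untransformed cells. If few light up, retest the top five each and pool equal cell numbers for RNA. Run unscreened pools alongside once: if dilution matters, the enriched pools should separate more clearly. Report their ranking as one of top expressers, with each promoter's fraction expressing listed separately.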